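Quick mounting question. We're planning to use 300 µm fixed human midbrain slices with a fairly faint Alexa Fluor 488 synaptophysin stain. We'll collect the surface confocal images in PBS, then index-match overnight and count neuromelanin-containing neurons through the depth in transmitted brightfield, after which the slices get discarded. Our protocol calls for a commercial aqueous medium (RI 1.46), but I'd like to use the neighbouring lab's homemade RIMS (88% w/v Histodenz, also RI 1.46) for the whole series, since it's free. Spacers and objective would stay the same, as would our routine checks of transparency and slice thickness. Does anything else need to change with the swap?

The faint Alexa Fluor 488 stain looks like the vulnerable part, because homemade RIMS may lack the antifade additives of a commercial medium. But when does the stain meet it? The confocal images are collected in PBS beforehand, so any later dimming or added fluorescence background cannot affect them. Nothing after index matching depends on fluorescence.

What must survive, then, is the neuromelanin and the ability to see it through 300 µm of tissue. Neuromelanin is a robust, insoluble pigment detected by absorption. Histodenz is a nonionic solute, and ordinary buffered RIMS contains no bleaching agent, so there is no evident route to losing the pigment overnight. A slight tint in the medium would matter little over such a short light path against dark brown granules.

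Will it clear well enough? Human midbrain contains plenty of myelin, and index matching alone will leave some scatter. That limitation also applies to the commercial aqueous medium at the same index. RIMS is viscous and may penetrate at a different rate, but overnight is a reasonable time for slices this thin, and the routine transparency check would already reveal incomplete clearing. With the same index, spacers and objective, there is no new optical correction to make.

Could swelling or shrinkage bias the count? Media with equal indices can affect tissue dimensions differently, but that does not change the number of neurons in a slice, and thickness is already monitored. Using one medium for the whole series also avoids introducing a difference between specimens. Slow drying, crystallisation and microbial growth are mainly storage problems, and these slices are discarded after counting.

Use the neighbouring lab's RIMS for the whole series. Nothing else needs to change.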